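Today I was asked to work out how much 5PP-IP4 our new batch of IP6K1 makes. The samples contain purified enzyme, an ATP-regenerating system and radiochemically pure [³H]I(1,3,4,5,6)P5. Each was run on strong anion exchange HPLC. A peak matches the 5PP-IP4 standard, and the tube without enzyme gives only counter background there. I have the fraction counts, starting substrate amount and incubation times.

I'll integrate the whole product peak, subtract counter background and treat the result as 5PP-IP4.

That would be too generous for cells labeled with [³H]inositol. Cells spread the label through many metabolites, and an unidentified one appears to share this position, persisting after all IP6Ks are removed. There I would need a complete knockout to estimate the kinase-dependent portion, keeping the earlier minor IP5 peak out of the window.

My tubes contain one pure labeled substrate and one purified enzyme. No cellular metabolism is present to supply that unknown species, and the blank confirms that the substrate brings nothing into the window. There is no remnant to correct for.

The usual calculation therefore applies. I'll divide net product counts by total net counts recovered in the run, then multiply by the starting amount of substrate to get the amount formed. Next I'll plot that against incubation time and take the slope of the early, linear portion. That rate goes on the batch record along with the assay conditions.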